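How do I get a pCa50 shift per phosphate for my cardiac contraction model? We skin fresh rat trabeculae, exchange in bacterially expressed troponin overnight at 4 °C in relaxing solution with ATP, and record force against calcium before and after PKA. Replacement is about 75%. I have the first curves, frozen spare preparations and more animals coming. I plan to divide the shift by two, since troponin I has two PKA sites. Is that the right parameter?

Dividing by two would probably understate the effect, because it assumes you started at zero. Your baseline could be near 1 mol Pi/mol. Some native troponin I remains, and retained kinases probably phosphorylate the incoming protein overnight, even cold and without added cAMP. Rescaling won't rescue the curves, since the first phosphate can already produce much of the desensitization.

Collect new curves with dephosphorylation as the last step before measuring:

1. Wash the exchanged, mounted muscle three times in ATP-free rigor buffer.
2. Wash three times in that buffer with 1 mM MnCl₂ and no EGTA.
3. Add lambda phosphatase at 3,000 units/mL for an hour at room temperature.
4. Give three ten-minute washes in relaxing solution, set sarcomere length, record promptly, and repeat after PKA.

Quantify both states from Phos-tag bands as (1P + 2 × 2P)/(0P + 1P + 2P), aiming to start below 0.1. Blot your spares too, as the overnight kinase activity is inferred from limited evidence. Other proteins also lose phosphate, so your model shouldn't automatically credit troponin I with the whole shift.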